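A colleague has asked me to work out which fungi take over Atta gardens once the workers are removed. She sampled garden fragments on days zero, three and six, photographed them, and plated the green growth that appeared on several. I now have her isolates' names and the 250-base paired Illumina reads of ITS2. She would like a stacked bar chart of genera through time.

Bars always add up to 100%, however many reads went missing on the way. That worries me because the green growth could be Trichoderma, whose forward reads can lose quality near base 125. Standard DADA2 processing could throw nearly all of them away, and I would draw a moldy fragment as mostly crop fungus. Cutting everything at 125 would just destroy the overlap for other fungi.

Each read needs its own endpoint. With primers and read-through gone, I'll use Trimmomatic PE with SLIDINGWINDOW:5:20 across all three days, cutting where a five-base average first dips under Q20. Surviving pairs then get filtered (truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2, minLen=50), and I'll learn fresh error rates before denoising and merging.

I don't yet know that her samples are affected, so I'll draw the chart both with and without that cut, writing the percentage of raw pairs merged above each bar. Any genus that appears only after trimming gets checked against her plates and photographs. Any that disappears gets checked for a long amplicon needing a milder cut.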